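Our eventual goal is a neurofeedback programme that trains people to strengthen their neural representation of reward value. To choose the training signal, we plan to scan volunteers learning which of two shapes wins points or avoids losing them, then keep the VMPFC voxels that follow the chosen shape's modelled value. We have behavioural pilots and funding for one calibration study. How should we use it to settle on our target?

A target picked from a value-only map could have you training confidence while calling it reward value. The two increase together, and both correlate with VMPFC activity. Spend your calibration study measuring confidence and making it compete with chosen value, Qc.

1. Keep evaluation apart from movement by showing shapes for 1.5–3.5 seconds and giving button assignments after a jittered pause.
2. Follow every choice, before its outcome, with a 50–100% rating of having chosen the better shape. Start the cursor randomly and save that position. Neither speed nor accuracy can replace this rating.
3. Encourage truthful answers on a random subset of trials. Draw r from 50% to 100%. When the rating falls below r, pay a bonus with probability r. Otherwise, pay it for a correct choice.
4. Estimate Qc carefully, or confidence wins unfairly. Compare simple Q-learning with models allowing context-relative outcomes and distinct confirming and disconfirming learning rates, then confirm that the winner matches the learning curves.
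5. Model cues, responses, ratings and outcomes, giving responses a side modulator, ratings a cursor-displacement modulator and outcomes a prediction-error modulator.
6. Produce the conventional map using Qc, unchosen value (Qu) and any context value at the cue.
7. Fit the GLM that decides your target, with Qc and confidence jointly modulating one cue regressor across conditions, without serial orthogonalisation. Z-score both within participant and run for comparable coefficients. Doing so within conditions would remove the gain–loss difference.
8. Using an independently defined VMPFC mask, test each coefficient against zero and their difference with a paired t-test.
9. Examine the predictors' correlation, because strong overlap makes both uncertain. Refit with separate cues by condition, and see whether activity also tracks the confidence predictors |Qc − Qu| and the last rating.

Describe the target as carrying value beyond confidence only if Qc survives. Otherwise, your programme's premise is unconfirmed, although ratings might simply measure internal value better than the model does. Asking for ratings could also change VMPFC's computations, so do not assume the calibration applies to training sessions that omit them.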